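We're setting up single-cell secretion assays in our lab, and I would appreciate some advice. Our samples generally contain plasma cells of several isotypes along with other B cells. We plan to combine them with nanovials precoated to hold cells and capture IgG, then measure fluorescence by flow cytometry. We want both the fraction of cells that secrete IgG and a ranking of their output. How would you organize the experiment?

A nanovial records whatever IgG reaches it, regardless of which cell made it, and washing cannot erase that record. During loading, all your cells share one small volume, and ice slows their secretion without fully stopping it. Cold loading alone can therefore make non-secretors appear positive.

Give that stray antibody something else to bind. Wash and chill the cells, then add unconjugated anti-IgG to about 25 µg/mL before introducing any nanovials. Keep it present while you mix, dilute with cold, biotin-free medium, and let the cells attach for an hour on ice. Next, rinse twice with cold buffer on a 20 µm strainer, so that no blocker remains to compete during the measurement.

Only then warm the sample to 37 °C, for about 30 minutes, and stain on ice. With longer collection, strong and moderate secretors can both fill their nanovials, and you lose the ranking.

Support for the exact dose is limited. Try a tube without blocker alongside, and confirm that blocking dims the IgM and IgA cells while sparing the brightest secretors.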